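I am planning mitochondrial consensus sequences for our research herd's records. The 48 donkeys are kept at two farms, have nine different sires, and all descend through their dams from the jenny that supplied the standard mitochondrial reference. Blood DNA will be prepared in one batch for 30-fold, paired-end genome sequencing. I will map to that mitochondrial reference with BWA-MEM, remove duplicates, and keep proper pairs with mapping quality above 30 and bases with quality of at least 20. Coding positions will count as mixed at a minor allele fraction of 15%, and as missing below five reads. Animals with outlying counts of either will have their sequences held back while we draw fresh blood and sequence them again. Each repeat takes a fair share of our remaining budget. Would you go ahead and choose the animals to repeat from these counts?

Counts like these are useful for choosing repeats only if they reflect something a fresh sample could fix. An animal whose mitochondrial genome is far from the reference can lose its true reads during mapping, leaving gaps and apparent mixtures that would return on resequencing. Your pedigree makes that very unlikely. Mitochondria pass through the dam, so all 48 should match the reference jenny apart from an occasional mutation or reference error. Neither the nine sires nor the two farms introduce another maternal lineage.

The sires do contribute nuclear copies of mitochondrial sequence, and mapping only to the mitochondrial reference can draw those reads in. Could they reach 15%? A nuclear insertion present on both chromosomes supplies about 30 reads per position, whereas blood, with on the order of a hundred or more mitochondrial genomes per nucleated cell, should supply well over a thousand. That puts a typical insertion at a few percent at most. A highly repeated one could contribute more, but with the authentic reads mapping well, I would not expect this to drive your list. The same depth means that fewer than five reads points strongly to a failed sample or library.

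Counting coding positions avoids the repetitive control region and most trouble where the circular genome is cut to make a linear reference. Real heteroplasmy could persist in a second sample, but it should affect only an occasional site, rather than produce a conspicuous excess. Preparing the DNA together limits batch differences. Contamination between herd mates would largely escape these counts because their sequences are nearly identical, though for that same reason it would scarcely alter the consensus you record.

An animal with markedly more mixed or missing positions is therefore most likely to have poor DNA, a poor library or foreign contamination, all of which fresh blood and a new run can remedy. I would go ahead and choose repeats from these counts, and I am fairly confident that you will need few, if any.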